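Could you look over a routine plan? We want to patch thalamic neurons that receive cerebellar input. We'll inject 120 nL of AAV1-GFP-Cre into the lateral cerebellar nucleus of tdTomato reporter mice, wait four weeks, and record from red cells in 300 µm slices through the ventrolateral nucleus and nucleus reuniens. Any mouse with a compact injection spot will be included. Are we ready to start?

You'll be reading a cell's input from a permanent mark, made by something that can move. Such marks appear wherever the labelling agent ends up, whatever route it took. In mitochondrial transfer assays, for instance, dye seeps from rinsed donor cells and stains neighbours that have received no mitochondria.

Your mobile agent is the virus, and a trace of Cre turns a cell fully red. If another nucleus takes it up, you could record from that nucleus's partners and call them cerebellar recipients.

Cerebellar nuclear injections can indeed infect parabrachial neurons despite a compact spot, probably by flowing along the superior cerebellar peduncle. Ventrolateral thalamus is an established cerebellar target, but red reuniens cells can't yet be credited to the cerebellum.

Reduce the volume, aim dorsally, and fix each hindbrain when you slice. Inspect the whole ipsilateral parabrachial nucleus, where nuclear GFP as bright as the injection core suggests direct infection. Exclude substantially infected mice, and confirm the reuniens projection retrogradely before treating those cells as cerebellar recipients.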